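A BLUF-regulated enzyme with a more acidic analogue of its conserved tyrosine can appear to stall at the anionic flavin radical in time-resolved infrared (TRIR), yet have near-wild-type catalytic efficiency under continuous light. Its light-minus-dark FTIR backbone signals can also be weak, so taking them as confirmation of inactivity risks writing off a working enzyme.

The cause is not established. Each flash may yield too little light state to detect, while continuous light accumulates enough for catalysis. A population already active in darkness may also cancel out of the difference spectrum. Alternatively, the protein may behave differently under infrared and assay conditions.

Whichever is right, assay stalled variants under continuous blue light, alongside wild type and dark controls. For a cyclase, a workable recipe uses 1 μM enzyme and couples pyrophosphate release to NADH oxidation, followed at 340 nm. Vary ATP and report both kcat and KM. This takes a substrate series, but reveals what their ratio hides: turnover can fall by about half while a lower KM preserves efficiency. Report absolute dark rates too, since such a variant can have residual activity without light.

Also compare flavin absorption in darkness and sustained light, starting with about 500 μW at 455 nm for 20 s. Even a small red shift can flag an active variant that TRIR misses. Evidence for this advantage is thin, and the size of the shift need not track catalytic efficiency, so it cannot replace the assay.

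The mismatch occurs in vitro in the cyclase OaPAC with 2,3-difluorotyrosine at position 6. Still more acidic analogues there also look stalled, but show no detectable red shift or activity. Neither that acidity limit nor the link between shift and activity should be assumed for another BLUF protein or output domain. The general principle holds anywhere, however: pulsed spectroscopy can miss a rare, long-lived state that builds up under steady light, and a difference spectrum cannot show what light and dark samples share. With similar photoreceptors, assay function by default, since it costs little next to ultrafast spectroscopy.

TRIR alone is appropriate for asking what most molecules do just after a flash, and a clear light-state band with wild-type-like backbone changes is rightly read as photoactivation of the BLUF domain. When those signals are missing, compare the variant, wild type and a no-enzyme blank at saturating substrate, in darkness and light. If light raises the variant's activity, call it photoactive. If it works equally in both, call it constitutively active. If it stays at blank level while wild type responds, report it as inactive to that detection limit under those conditions.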